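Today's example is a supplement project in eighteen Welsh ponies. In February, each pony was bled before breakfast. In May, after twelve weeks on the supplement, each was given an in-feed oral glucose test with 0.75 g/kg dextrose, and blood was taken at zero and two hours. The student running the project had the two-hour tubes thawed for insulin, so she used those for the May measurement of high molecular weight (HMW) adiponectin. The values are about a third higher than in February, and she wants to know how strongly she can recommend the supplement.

Before you look at her statistics, ask what each pony had just eaten. In February it had eaten nothing, and in May it had eaten a bucket of dextrose. That meal alone can lift HMW adiponectin by roughly 20 to 50% in two hours, which is enough to explain her whole result. People miss this because total adiponectin barely moves after feeding. The HMW form behaves differently, for reasons we don't yet understand.

So her first job, and the one that matters most, is to assay the zero-hour tubes from May. She should confirm that feeding conditions matched February's, then compare resting values with resting values.

Second, she can measure what the test did. For each pony, she takes May's two-hour concentration and subtracts the same morning's pre-meal concentration. She runs a Wilcoxon signed-rank test on those differences and sets their size beside the supposed supplement effect.

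What if the zero-hour tubes are gone? Then she resamples at rest while the ponies are still on the supplement. Failing that, she reports that supplement and sampling effects cannot be separated.

Some of you will want to knock a fixed percentage off the May values. That won't work, because some animals rise a lot and around a third don't rise at all. Nor is adjusting for the insulin or glucose response likely to help, since neither is a useful guide to the rise.

When you run such a project yourselves, withhold hay and concentrates for at least three hours. Immediately before offering the dextrose, draw blood for HMW adiponectin, baseline insulin and glucose, and use that sample for any HMW-to-total ratio. Draw again at two hours for insulin and glucose, with a second needle or through a catheter. Then keep those same conditions at every visit.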